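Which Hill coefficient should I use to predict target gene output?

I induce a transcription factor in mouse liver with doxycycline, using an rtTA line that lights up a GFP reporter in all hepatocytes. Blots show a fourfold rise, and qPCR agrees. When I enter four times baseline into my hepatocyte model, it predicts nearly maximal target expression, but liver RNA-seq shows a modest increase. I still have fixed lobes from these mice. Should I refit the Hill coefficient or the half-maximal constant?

Hold both parameters until you have checked the input. Fourfold is an average over the lysate, as is your qPCR result. Even with GFP everywhere, your factor could accumulate in a minority of hepatocytes. Their targets would saturate while the rest stayed at baseline, and refitting would bury that mixture in misleading parameters.

Section the fixed lobes and stain for the factor alongside uninduced controls. Find cells with a separate nuclear dye so that negatives count, subtract background and avoid saturated pixels. If all hepatocytes shift together, keep your input and refit. Otherwise, set a cutoff from the controls and score the positive fraction, f, per mouse.

For bulk ratio B, responders average R = 1 + (B − 1)/f, assuming comparable sizes and baselines and no change elsewhere. With f = 0.3, your fourfold becomes elevenfold. For response curve H, compare the RNA-seq fold change with:

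[f × H(R) + (1 − f) × H(1)]/H(1)

Bootstrap over mice and try several cutoffs. Missed weak induction inflates R, while unresponsive non-hepatocytes in the lysate lower it. Evidence on how common such patchiness is remains thin, so let your sections settle it.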